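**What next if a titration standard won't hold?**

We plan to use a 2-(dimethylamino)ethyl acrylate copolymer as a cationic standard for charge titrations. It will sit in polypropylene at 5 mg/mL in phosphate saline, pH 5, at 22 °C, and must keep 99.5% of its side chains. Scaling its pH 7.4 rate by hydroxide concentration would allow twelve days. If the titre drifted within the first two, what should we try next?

**Best answer**

Look at where the twelve days came from. You took a relationship that describes one kind of material and used it on another, which yields the first kind's answer. In the same way, a chamber setting that safely warms one mouse strain can overheat another, possibly because the second is more active.

Your borrowed setting is the pH response of simple esters. It understates this polymer's decay, so you could blame the bottle or titrator for real hydrolysis.

Acidifying from pH 7.4 to 5 cuts the rate only about 6.5-fold initially and 22-fold later, nowhere near 250-fold. Expect an initial constant near 0.016 per day, which consumes your 0.005 budget in seven or eight hours. Try making the standard freshly for each session. Check dimethylaminoethanol release by proton NMR immediately and several times that day, then divide the remaining budget by the initial rate. Don't use a week's average, because the slower second phase would hide the early loss that sets your limit.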